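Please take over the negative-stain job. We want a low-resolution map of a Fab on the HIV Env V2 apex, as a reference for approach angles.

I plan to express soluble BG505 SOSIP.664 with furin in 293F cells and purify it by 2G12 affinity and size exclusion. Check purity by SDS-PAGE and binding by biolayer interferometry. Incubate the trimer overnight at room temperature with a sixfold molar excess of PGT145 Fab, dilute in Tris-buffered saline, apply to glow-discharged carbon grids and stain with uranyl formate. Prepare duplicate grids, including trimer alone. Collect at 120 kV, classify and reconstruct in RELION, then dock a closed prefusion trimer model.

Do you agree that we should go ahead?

Picture the complex we expect on the grid. PGT145 reaches its long heavy-chain loop into the centre of the apex, close to the threefold axis, and contacts all three protomers. We should therefore see one Fab projecting from the top of each closed trimer.

Our first question is whether the protein will present that site. The 2G12 column selects for glycans and can capture monomers and dimers too, but size exclusion removes most of those, and furin-cleaved BG505 SOSIP.664 predominantly forms native-like trimers. It carries the N160 glycan that PGT145 needs, and 293F cells provide suitable glycosylation. Interferometry will confirm binding before we make grids, so I see no reason for another purification step.

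Could the Fab fall off on dilution, or crowd the background? With one site per trimer, a sixfold excess favours good occupancy, and adsorption and staining are quick. Free Fab is much smaller than the complex and should classify away, while the trimer-only grids help us recognize unbound particles. This trimer is also stable enough for a night at room temperature, and Tris avoids the precipitation that phosphate causes with uranyl stains.

That leaves the reconstruction. An elongated complex may favour side views, but those show the Fab best and provide good coverage if the particles roll about their long axis. Symmetry matters more. Imposing the trimer's usual C3 would average the single Fab around the axis and erase any tilt, corrupting the angle we want. The plan does not call for C3, so this is just a setting to pin down at handover. A closed prefusion model is appropriate for docking because that is the state PGT145 recognizes.

Yes, we should go ahead, keeping the reconstruction in C1. I am fairly confident that the remaining risks are small for a low-resolution reference.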